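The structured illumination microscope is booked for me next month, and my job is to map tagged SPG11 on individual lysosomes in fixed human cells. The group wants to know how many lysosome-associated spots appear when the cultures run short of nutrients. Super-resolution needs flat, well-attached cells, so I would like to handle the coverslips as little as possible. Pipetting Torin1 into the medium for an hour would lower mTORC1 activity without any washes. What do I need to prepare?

Prepare fed, starved and Torin1-treated coverslips side by side, and stain for mTOR alongside SPG11. In cultured human cells, an hour of starvation recruits the AP-5/SPG11/SPG15 complex to lysosomes, whereas Torin1 or rapamycin drives it off, below the fed level. Both treatments lower mTORC1 activity, but with the drug alone I would be taking very sharp pictures of the opposite response.

Here is my sequence.

1. I'll seed all three conditions from one culture and leave the fed set in complete medium.
2. The drug set gets 250 nM Torin1 in medium. The starved set gets three washes and then PBS containing calcium and magnesium. Everything stays at 37°C for 1 h.
3. I'll fix in 3% formaldehyde and permeabilize with 0.1% saponin.
4. I'll stain for the SPG11 tag together with mTOR, using LAMP1 on parallel coverslips to identify lysosomes.
5. I'll collect unsaturated images, keeping acquisition and reconstruction settings identical throughout.
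6. I'll count puncta at one threshold in at least 20 cells per condition, with three replicates. Total brightness is no use to me, since released protein can make a cell look brighter.

I expect mTOR to leave lysosomes during starvation and stay on them with Torin1. Retained mTORC1 might block the complex from binding, or the drug might alter Rag nucleotide loading, but my comparison works either way. I do have to count SPG11 itself, because the position of mTOR does not reliably predict recruitment of the complex.

So the washes stay in, done gently. I'll order enough coverslips for three conditions, two stain combinations and three replicates, take the nutrient response from starved versus fed cells, and give Torin1 its own panel.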